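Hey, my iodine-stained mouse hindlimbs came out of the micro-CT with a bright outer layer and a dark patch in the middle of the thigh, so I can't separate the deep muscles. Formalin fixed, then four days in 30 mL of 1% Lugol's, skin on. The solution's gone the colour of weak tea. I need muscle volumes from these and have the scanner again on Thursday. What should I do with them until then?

Skin them and get them into plenty of fresh Lugol's today. The dark centre is almost certainly unstained muscle. The weak tea colour means the iodine is largely used up, and the skin has slowed its entry further.

Peel the skin off carefully, leaving the muscles intact, and trim any tissue you don't need without cutting their attachments. Give each limb its own 50 to 100 mL, in a sealed container in the dark, on a rocker at room temperature. Change the solution daily, or sooner if it pales. I'd stay at 1%, because stronger iodine increases shrinkage and you need volumes. Do check whether your recipe means 1% iodine or 1% total iodine plus iodide, as the latter is much weaker.

If you can, make it up in phosphate buffer at about pH 7. Lugol's acidifies during staining, which drives much of the shrinkage. Buffering won't undo what has already happened, so treat all the limbs alike and report the protocol.

A few more days will often be enough for a skinned mouse limb. If you can get a quick radiograph or scout scan on Wednesday, look for even brightness through the thickest part of the thigh. Solution that stays dark overnight is also encouraging, though it doesn't prove the centre is stained. If Thursday is only a day or two away, doubling the concentration will help, at the cost of some extra shrinkage.

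On the day, rinse briefly, blot, and seal each limb in a tube with damp tissue so it can't dry or move. An hour or two in PBS can soften an overly bright rim, but long soaks draw the stain out. Run a fast scan of the thickest limb first. If its core is still dark, restain and rebook, because scan settings won't recover those boundaries. If you have unstained opposite limbs, weigh a few muscles and divide by 1.06 g/cm³ to estimate the shrinkage.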